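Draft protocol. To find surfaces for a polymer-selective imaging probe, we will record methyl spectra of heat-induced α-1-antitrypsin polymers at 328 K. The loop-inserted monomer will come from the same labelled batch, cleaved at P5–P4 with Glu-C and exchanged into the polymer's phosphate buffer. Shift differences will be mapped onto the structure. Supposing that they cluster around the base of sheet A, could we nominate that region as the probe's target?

Comments. The monomer is meant to represent a polymer subunit without its neighbours, but it reaches that state by a separate route. Whatever a preparation leaves behind in a control enters the comparison along with the effect being sought. If the alteration is local, it produces a compact patch that looks convincingly like a real site.

Here the route determines how much loop enters sheet A. Cleavage at P5–P4 leaves the strand four residues short, whereas the polymer's is complete. That alone moves methyl peaks in two clusters near the base of the sheet by up to about 0.3 ppm. Your map would exaggerate what is unique to polymer, and you might develop a probe against a surface that fully inserted monomers also have.

You could not nominate the region on that evidence. Use a reference cut at P1–P1′ with chymotrypsin, accepting that much of the protein will be lost as covalent complex.

1. Pilot a digest at about 1 mole of bovine chymotrypsin to 1.5 of antitrypsin, overnight at 37 °C.
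2. Quench with inhibitors covering serine proteases.
3. Isolate free cleaved protein by anion exchange, checking fractions by SDS-PAGE.
4. Record it in the polymer's buffer at 328 K, and shortlist only differences that persist.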